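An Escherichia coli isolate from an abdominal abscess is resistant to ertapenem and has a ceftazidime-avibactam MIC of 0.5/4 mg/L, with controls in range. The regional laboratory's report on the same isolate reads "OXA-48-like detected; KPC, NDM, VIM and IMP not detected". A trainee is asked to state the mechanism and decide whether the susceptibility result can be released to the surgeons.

Question 1. When can a low ceftazidime-avibactam MIC lead to the wrong mechanism?

Answer. It can do so when it is used to rule out a metallo-β-lactamase that nobody has looked for. These enzymes require zinc, and some producers appear susceptible in standard media, including microdilution broth. An isolate known only by its MICs therefore needs a direct test.

Question 2. Does that concern apply to this isolate?

Answer. No, it does not. The regional laboratory has already looked for NDM, VIM and IMP and found none. The enzyme it did find explains the whole pattern, because OXA-48-like enzymes are serine carbapenemases that hydrolyse ertapenem and are inhibited by avibactam. The detected mechanism and the phenotype agree.

Question 3. What should the trainee do now?

Answer. The trainee should record an OXA-48-like producer and release ceftazidime-avibactam as susceptible, since 0.5/4 mg/L is well below the 8/4 mg/L breakpoint. The normal infection control measures for a carbapenemase producer apply. The result needs no warning, and there is no reason to delay it for further enzyme tests.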